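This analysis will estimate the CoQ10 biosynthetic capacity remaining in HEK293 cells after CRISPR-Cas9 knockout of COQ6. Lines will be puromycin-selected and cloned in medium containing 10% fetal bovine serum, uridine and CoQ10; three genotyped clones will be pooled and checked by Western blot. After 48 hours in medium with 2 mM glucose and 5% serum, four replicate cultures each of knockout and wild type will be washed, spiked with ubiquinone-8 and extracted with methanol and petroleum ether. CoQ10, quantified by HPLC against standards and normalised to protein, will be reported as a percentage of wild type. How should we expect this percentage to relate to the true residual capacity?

I'll start with the media, because the knockout cells are grown in the very molecule being measured. Puromycin and uridine add no CoQ10, but the supplement loads membranes and lysosomes and coats plastic. Micromolar supplementation can raise cellular content well above normal, and an aqueous wash removes little of something so hydrophobic. Over 48 hours, I'd expect roughly two doublings at best, with turnover taking days. Even cells starting at only the wild-type level could retain around a quarter of it while making none. Low glucose worsens this, since respiration-deficient cells will exhaust 2 mM quickly and stop diluting their stores. Serum lipoproteins supply a little more CoQ10, which is probably minor beside the carryover but matters near zero.

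Then I consider the extraction. Methanol and petroleum ether recover supplied and newly made CoQ10 alike. Ubiquinone-8 corrects for losses, but cannot tell me where the CoQ10 came from. Air oxidises ubiquinol during handling, which is manageable if I oxidise fully or measure both forms. The solvents also extract prenylated intermediates that accumulate behind a COQ6 block, and these could inflate the peak if poorly resolved. That depends on the column, whereas carryover is built into the protocol. Neither genotyping nor the Western blot addresses it.

I therefore expect the percentage to overestimate residual capacity, possibly many times over, with a substantial reading even if true synthesis is nearly zero. I would withdraw CoQ10 for several passages in high glucose with uridine and pyruvate, following the content until it plateaus. To measure capacity itself, I would feed both lines ring-labelled carbon-13 4-hydroxybenzoate and compare the formation of labelled CoQ10 by LC-MS, which separates new synthesis from the supplement, serum and intermediates.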